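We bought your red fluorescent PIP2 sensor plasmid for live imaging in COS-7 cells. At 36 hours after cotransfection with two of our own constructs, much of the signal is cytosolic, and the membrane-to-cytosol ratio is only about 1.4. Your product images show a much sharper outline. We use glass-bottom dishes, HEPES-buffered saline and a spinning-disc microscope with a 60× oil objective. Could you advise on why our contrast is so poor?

The likeliest cause is overexpression. Once the sensor exceeds the available PIP2, the surplus stays in the cytosol, and COS-7 cells amplify plasmids carrying an SV40 origin. Try a quarter of your sensor DNA, roughly 100 to 200 ng per 35 mm dish, image at 16 to 24 hours, and choose the dimmest cells you can measure.

There are two other good candidates:

- Your constructs may lower or mask PIP2, particularly if they encode a lipid phosphatase, an activator of PLC or a PIP2-binding protein. Compare the sensor plus empty vector with the sensor plus each construct, keeping total DNA constant. If one reduces contrast, use less of it or express it inducibly.
- COS-7 cells are so flat that the upper and lower membranes blur into the cytosol. Focus 2 to 3 µm above the glass, measure across a steep edge, and subtract background. If the outline sharpens, geometry was contributing.

For a quick functional check, add 5 µM ionomycin in calcium-containing saline. The membrane signal should fall and the cytosol brighten within a minute or two. If so, even a ratio of 1.4 can be usable, with cytosolic intensity as your readout.

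If contrast stays poor with the sensor alone, try TIRF or rounder cells such as HEK293, and send us raw images with your DNA amounts.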